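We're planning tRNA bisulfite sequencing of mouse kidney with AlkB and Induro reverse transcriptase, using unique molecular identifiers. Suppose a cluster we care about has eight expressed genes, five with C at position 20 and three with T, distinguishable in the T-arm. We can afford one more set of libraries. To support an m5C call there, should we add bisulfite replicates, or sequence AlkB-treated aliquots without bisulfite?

PCR duplicates needn't trouble you, given the molecular identifiers. The weak point is that molecules without the target base are being counted alongside those with it.

If such bystanders are consistently misread as positives, repeating the measurement repeats the mistake. You need a condition that shows their behaviour separately.

Your bystanders are the three T genes. With TGIRT, a modified U20, probably acp3U, often reads as C despite AlkB. For your enzyme and cluster this is only a suspicion, but it would push retention upward and could yield a reproducible false call.

Choose the aliquots without bisulfite, because U-encoding members may manufacture retention as well as dilute it. Sort those reads by the T-arm, never by position 20. Measure the C-encoding share, f, and the frequency, e, with which the other transcripts read as C. Call m5C only if bisulfite retention clearly exceeds (1−f)·e or persists in independently assigned C-gene reads. Don't just divide by f unless e proves negligible.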